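A hasty reader, seeing one virus suppress another in mosquito cells, would announce specific exclusion. But in cells without antiviral RNA interference, the normally benign first virus causes severe damage, and the second probably fails for want of healthy hosts. Equal starting cell numbers are no safeguard, since the damage can come later.

A fly researcher can be misled too. A protein switched on to silence smell neurons also injures their axons when strongly expressed, so altered anatomy looks like a consequence of lost activity. The mechanisms differ, but in both cases a treatment erodes the cells that everyone assumes are still sound.

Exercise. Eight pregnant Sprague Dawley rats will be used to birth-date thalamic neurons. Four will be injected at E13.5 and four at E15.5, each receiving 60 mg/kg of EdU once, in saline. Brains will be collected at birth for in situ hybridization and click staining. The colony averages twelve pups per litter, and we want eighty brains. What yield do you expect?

Solution. Multiplying eight by twelve assumes that a heavy exposure leaves its recipients intact for a week or so. Yet injury increases with dose and time, so the number present at treatment may exceed the number left at collection. EdU corresponds to the first virus or the silencing protein, and the embryos to the host cells or axons. Thus 96 is likely to be an overestimate, and we might miss eighty and wrongly fault the dams. Although ageing protects the flies somewhat, we cannot assume that the later injection group will be spared.

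In rats, a single EdU dose above roughly 25 mg/kg can reduce live births, probably because labelled cells are harmed as they divide again. The exact threshold and size of the loss are uncertain, so no firm yield can be given. Since 10 to 25 mg/kg labels neurons clearly with little effect on litters, change to 25 mg/kg and provisionally expect nearly 96. Stagger the pregnancies and compare early births with colony records. Should litters be small and labelling strong, reduce towards 10 mg/kg before adding dams.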